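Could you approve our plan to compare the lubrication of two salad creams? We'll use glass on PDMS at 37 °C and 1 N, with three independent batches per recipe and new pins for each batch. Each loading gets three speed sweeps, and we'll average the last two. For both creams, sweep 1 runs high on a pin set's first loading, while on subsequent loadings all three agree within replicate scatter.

Most reviewers would ask whether you are comparing recipes or just jars, but your independent batches answer that.

I paused instead over your treating successive readings of one specimen as repeats. If measuring alters the specimen, those readings describe different states, and a difference belonging to the earliest is weakened by averaging or lost by trimming. Mayonnaise behaves this way: friction can fall further in thickened reduced-fat versions, so dropping sweep 1 nearly removes the full-fat advantage.

For that to affect you, high initial friction would have to return whenever you loaded intact cream. Yours appears only on new pins, which points to surface conditioning. Once the pins are conditioned, fresh and worked cream give the same curve in both recipes, so sweep 1 holds no separate information about the food.

Run it as written. Discard sweep 1, average sweeps 2 and 3 at each speed, and compare the recipes using their batch means.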